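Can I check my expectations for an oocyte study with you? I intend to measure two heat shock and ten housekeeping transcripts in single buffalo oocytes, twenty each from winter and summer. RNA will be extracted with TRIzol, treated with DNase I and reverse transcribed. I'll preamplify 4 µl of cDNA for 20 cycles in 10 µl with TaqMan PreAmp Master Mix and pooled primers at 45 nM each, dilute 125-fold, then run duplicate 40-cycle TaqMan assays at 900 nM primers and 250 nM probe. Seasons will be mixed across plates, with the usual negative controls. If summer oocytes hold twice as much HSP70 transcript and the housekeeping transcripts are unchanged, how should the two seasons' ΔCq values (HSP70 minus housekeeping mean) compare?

With so little RNA, it helps to follow what each step could do besides its intended job. TRIzol precipitation and tube walls will lose some material, residual phenol can inhibit reverse transcription, and heating DNase reactions without chelating the magnesium can fragment RNA. These effects should fall similarly on both seasons, and normalisation removes losses shared across transcripts. Surviving genomic DNA could mimic intronless HSP70, but an oocyte has only a few genome copies against probably hundreds or thousands of transcripts, so it could hardly conceal a doubling.

Preamplification could certainly favour some amplicons. A 5% difference in amplification per cycle becomes about 2.7-fold over 20 cycles. However, each assay carries the same bias in winter and summer, so it adds a constant to ΔCq that cancels when you compare seasons. To change your answer, the bias would have to depend on starting abundance.

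That could happen if primers ran short. At 45 nM in 10 µl, you have about 3 × 10¹¹ molecules of each primer, and 20 cycles amplify at most a millionfold, so compression becomes serious at roughly 10⁵ starting copies. HSP70 and most messenger RNAs in a fraction of one oocyte's cDNA should be below that. A very abundant reference such as 18S rRNA could saturate, but an unchanged reference would still contribute about the same value in both seasons. After the 125-fold dilution, leftover primers are below 0.4 nM, which is negligible beside 900 nM.

You should expect summer ΔCq to be about one cycle lower than winter ΔCq, because HSP70 crosses threshold one cycle earlier while the housekeeping mean stays put. That gives a summer-minus-winter ΔΔCq of about −1, or about −1.1 if the HSP70 assay is 90% efficient, corresponding to your twofold increase.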